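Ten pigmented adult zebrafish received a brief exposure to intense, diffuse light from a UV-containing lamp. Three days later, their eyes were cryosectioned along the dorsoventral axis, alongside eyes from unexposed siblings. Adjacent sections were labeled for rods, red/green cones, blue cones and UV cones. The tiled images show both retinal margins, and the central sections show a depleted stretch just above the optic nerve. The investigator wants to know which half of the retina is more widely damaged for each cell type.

The depleted stretch lies just above the nerve, and in zebrafish that position can still be ventral retina, because the nerve head sits within the ventral half.

To see what follows, trace the retina from its ventral margin, at zero, to its dorsal margin, at L. Equal halves meet at L/2, while the nerve sits at a smaller distance, n. Every point between n and L/2 is therefore ventral, yet dorsal of the nerve. Diffuse light damages rods and red/green cones in a narrow horizontal band that can fall largely in this interval. Dividing at n can thus turn a mostly ventral rod lesion into an entirely dorsal one. Normalizing each side's length only changes the denominators, so the division itself must move to L/2.

A section crosses the band as an interval from a to b. Find these borders for each subtype, since UV and blue cone lesions can lean dorsally in the same eye. UV cone borders are sharp. Rod loss is graded and needs a fixed criterion, such as rhodopsin signal reduced by at least 50% from matching positions in the siblings.

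Each extent is then the overlap between the lesion and one half:

Ventral extent = max(0, min(b, L/2) − a).

Dorsal extent = max(0, b − max(a, L/2)).

Express both as percentages of L/2 and compare them within each fish. Neither formula contains n, so repeat at matched anterior, central and posterior levels.

Moving the divider within a lesion adds to one side what it takes from the other, making ratios sensitive for narrow bands. Recalculate with the midpoint shifted by your tracing error. Plot a, b, n and L/2 together, and report the damage between the landmarks.

These lengths do not give the fraction of cells lost, which requires counts at defined distances from the midpoint. Nor do they establish intrinsic susceptibility, and other lighting or pigmentation may change the pattern.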